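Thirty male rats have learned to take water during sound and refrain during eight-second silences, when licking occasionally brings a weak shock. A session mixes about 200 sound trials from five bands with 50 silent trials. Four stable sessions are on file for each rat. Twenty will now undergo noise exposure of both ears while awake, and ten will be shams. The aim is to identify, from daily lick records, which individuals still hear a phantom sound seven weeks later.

As a simple model, write licks per silent trial as L = B + T + E. Here B is baseline licking, T is extra licking caused by phantom sound, and E is extra licking caused by weakened suppression.

The observed change is L − B = T + E, so it reflects tinnitus only when E is near zero. Removing shock makes E positive in every group. Even shams, whose T is zero, then pass the baseline cutoff.

Holding E near zero requires the baseline current and schedule to continue for all rats. Yet heavy punishment could shrink T by teaching rats to treat tinnitus as silence. The schedule must therefore be light from final training onward. Use the minimum effective one-second shock on at most half of silent licks, exempt the first two seconds, and permit only two per preceding band and ten per session.

With shams stable and hearing and sound-trial licking checked, score lasting tinnitus-like behavior when any band consistently exceeds its four-session baseline ceiling across weeks five to seven. A falling L remains ambiguous, since either remission or relearning could produce it.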